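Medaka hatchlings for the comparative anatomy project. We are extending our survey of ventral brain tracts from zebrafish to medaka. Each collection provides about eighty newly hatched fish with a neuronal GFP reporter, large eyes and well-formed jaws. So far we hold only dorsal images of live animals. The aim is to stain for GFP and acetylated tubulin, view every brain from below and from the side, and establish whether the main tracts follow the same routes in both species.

Dissecting eighty paraformaldehyde-fixed heads would occupy most of a day. Zebrafish larvae shed their brains intact after trichloroacetic acid (TCA) fixation and collagenase treatment. That evidence is qualitative and does not cover medaka, so treat the first collection as a pilot.

1. Divide the anesthetized fish before fixing anything. Reserve a few for paraformaldehyde and hand dissection, because you need a reference for anatomy and staining.
2. Put the pilot fish in 2% TCA in PBST (1% Triton X-100 in PBS) overnight at 4°C. Do not substitute paraformaldehyde, whose cross-links probably hinder digestion.
3. Rinse several times with PBST so that leftover acid cannot impair the enzyme.
4. Rock three small groups at room temperature in 1 mg/mL collagenase in PBS for 10, 15 and 20 minutes, since the best conditions are unknown. Stop each with several PBST rinses, earlier if the fish start coming apart.
5. Swirl each group gently in a dish of PBST to free the brains. Divide intact brains by starting fish to choose a time, going shorter if you find fragments.
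6. Limit nonspecific binding with one hour in PBST, 5% normal goat serum and 2% bovine serum albumin. Omit methanol and proteinase K, which zebrafish brains do not require.
7. Add anti-acetylated tubulin and anti-GFP at a starting dilution of 1:1,000, as the reporter's own glow cannot be relied upon. Incubate overnight at 4°C, wash, and repeat with secondaries at 1:500.
8. Place the brains in PBS in a chamber cut from layers of electrical tape, so that moving the coverslip turns them between views.
9. Compare tract continuity and attached structures with the reference fish. Use fluorescence, because TCA makes bright-field morphology vague, and check each antibody, because some antigens suffer.

Scale up only if the brains emerge whole and stain properly. Otherwise, continue dissecting by hand.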